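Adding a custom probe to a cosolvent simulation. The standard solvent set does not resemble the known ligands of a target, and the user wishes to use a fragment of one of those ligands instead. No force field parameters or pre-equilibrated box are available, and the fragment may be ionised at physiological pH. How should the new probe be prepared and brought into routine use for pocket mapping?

Parameterise the fragment in its dominant protonation state, test it in water, then validate it on a known site. A pre-equilibrated box is optional.

1. Choose a soluble, fairly rigid fragment of up to about 12 heavy atoms that retains the key interaction, capping cut bonds with hydrogen or methyl.
2. Estimate its pKa and check that it matches the parent ligand's ionisation. Within about one unit of the working pH, prepare both forms.
3. Use GAFF2 with AM1-BCC charges for Amber, setting the net charge explicitly and reviewing parmchk2 output. For CHARMM, use CGenFF and refine high-penalty terms.
4. Pack it in water with Packmol at about 0.2 M, roughly one probe per 275 waters, adding counterions. Minimise, equilibrate and run 20 to 50 ns at 300 K and 1 bar.
5. Check cluster sizes and radial distribution functions, since even charged aromatic probes can π-stack, particularly near 1 M. If it aggregates, dilute it or add repulsion between probes. For aromatics, use uncharged ring-centre dummy atoms that interact only with each other, starting from Lennard-Jones Rmin = 12 Å and ε = 0.0001 kcal/mol, then recheck mixing.
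6. Run about ten 30 to 50 ns protein replicas with different probe placements, plus water controls. Confirm that the fold survives, the known site appears and independent halves give matching maps, normalised to bulk density.
7. Archive the parameters, box, bulk density and protocol together for reuse.

For charged probes, also map a neutral analogue to help distinguish specific pockets from general electrostatic attraction.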